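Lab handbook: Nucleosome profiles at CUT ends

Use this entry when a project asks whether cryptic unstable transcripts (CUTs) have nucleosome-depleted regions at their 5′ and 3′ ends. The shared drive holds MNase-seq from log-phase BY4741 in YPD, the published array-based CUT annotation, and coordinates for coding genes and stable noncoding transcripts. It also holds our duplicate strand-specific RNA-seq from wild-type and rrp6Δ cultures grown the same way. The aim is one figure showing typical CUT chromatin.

1. Normalise the RNA-seq per ten million mapped reads and average the duplicates, so that sequencing depth cannot mimic accumulation.

2. Before averaging any occupancy, compute (rrp6Δ + 1)/(wild type + 1) per nucleotide. Confirm entries that stay roughly twofold elevated or higher, because that response defines a CUT. Be prepared for around a fifth to fail.

3. Inspect coverage among the failures. Well-covered, unresponsive entries are doubtful members, but faint ones remain undecided because weak CUTs are easily missed.

4. Draw full, confirmed and unconfirmed profiles in unscaled 500 bp windows around both ends, beside the two reference classes. This step matters most. Stable transcripts are depleted at their 3′ ends, so a misclassified minority can supply most of a pooled dip.

5. Base the figure's message on confirmed CUTs, and try neighbouring cutoffs, since twofold is approximate. If a dip persists, examine adjacent genes and MNase bias, as either could produce it.

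6. Compare boundaries with independently mapped ends. Report a flat curve as "no well-defined 3′ depleted region", because variable termination can smear real depletion.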